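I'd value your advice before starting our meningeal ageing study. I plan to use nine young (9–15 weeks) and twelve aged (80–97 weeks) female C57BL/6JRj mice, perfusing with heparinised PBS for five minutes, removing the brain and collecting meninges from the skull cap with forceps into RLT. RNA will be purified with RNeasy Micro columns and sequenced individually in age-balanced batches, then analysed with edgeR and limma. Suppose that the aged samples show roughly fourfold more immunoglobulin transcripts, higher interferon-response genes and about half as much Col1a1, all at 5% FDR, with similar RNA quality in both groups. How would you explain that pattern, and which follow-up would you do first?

Let's begin with what we are measuring, which is each transcript's share of RNA in a mostly dural peel. Plasma cells make so much immunoglobulin RNA that a small increase in their number could give us fourfold. Residual blood is a poor alternative, since it contains few plasma cells and we have perfused.

Could immune RNA simply dilute Col1a1? We would need roughly to double the total RNA without adding fibroblast RNA, and Pdgfra and other fibroblast markers would fall together. That seems unlikely, and normalisation handles a few abundant immunoglobulin transcripts.

Our forceps could also collect marrow or collagen-rich osteoblasts from the skull. These would have to differ consistently with age, which is more plausible for osteoblasts because young skulls are still laying down bone. We can check Bglap and Ibsp, plus Mpo for marrow, in the same data.

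Our likeliest explanation is that ageing dura accumulates B-lineage cells, especially plasma cells, with greater interferon signalling and reduced collagen synthesis. Lower Col1a1 need not mean less deposited collagen, which is long-lived. We would first stain dural whole mounts from both ages for CD138, IgA or IgM, B220, CD3 and CD31, counting extravascular cells per area around the sinuses. That tests directly whether there are more antibody-producing cells within the tissue.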